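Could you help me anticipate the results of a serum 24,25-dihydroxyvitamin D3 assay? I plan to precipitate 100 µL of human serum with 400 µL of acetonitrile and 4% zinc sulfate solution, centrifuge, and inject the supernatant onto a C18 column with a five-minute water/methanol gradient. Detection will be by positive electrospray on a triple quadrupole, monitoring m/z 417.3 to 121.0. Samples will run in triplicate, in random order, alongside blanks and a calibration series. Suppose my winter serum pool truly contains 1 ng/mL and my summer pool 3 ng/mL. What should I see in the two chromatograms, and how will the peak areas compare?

Let's start with what reaches the detector. Precipitation dilutes the serum at least fivefold, leaving about 0.2 and 0.6 ng/mL, so a 10 µL injection delivers roughly 2 and 6 pg. Underivatized 24,25-dihydroxyvitamin D3 has no readily protonated group and spreads its signal across water losses, sodium adducts and many fragments. We are near the detection limit of many instruments even with clean standards.

Now let's ask what serum adds. Acetonitrile and zinc sulfate remove protein but leave salts and much of the phospholipid. Lysophospholipids alone outweigh our analyte by something like ten thousand to a hundred thousand times. A five-minute gradient gives little room to separate them, and retained lipids can bleed into later runs. Losing just half the signal would matter at this level, and that much suppression is quite plausible. Other serum components, including isomeric dihydroxy metabolites, can also contribute to 417.3 to 121.0.

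Wouldn't these errors cancel in the ratio? Only if both pools were suppressed equally and both peaks stayed well above background. The pools have different lipid contents, and we have no internal standard to track that. Even an identical background doesn't cancel: adding the equivalent of 1 ng/mL to each turns 3:1 into 2:1. Solvent calibrators and blanks would reveal none of this.

So we should expect noisy chromatograms, with the winter peak probably lost in the background and the summer peak weak at best, rather than clean areas in a 1:3 ratio. To recover that ratio, we should add deuterated 24,25-dihydroxyvitamin D3 before precipitation, clean up and concentrate by liquid-liquid or solid-phase extraction, and derivatize with PTAD or DMEQ-TAD, retuning the transitions. We can then confirm isomer separation, check suppression by post-column infusion, and compare internal-standard ratios against matrix-matched calibrators.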